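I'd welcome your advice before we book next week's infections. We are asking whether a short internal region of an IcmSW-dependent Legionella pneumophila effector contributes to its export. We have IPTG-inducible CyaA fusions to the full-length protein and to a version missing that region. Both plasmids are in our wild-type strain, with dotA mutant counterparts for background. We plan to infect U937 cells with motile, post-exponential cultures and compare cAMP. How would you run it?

Keep your usual harvest. Timing becomes a trap in adaptor experiments when one strain lacks IcmS. Such cells degrade the coupling protein DotL on entering stationary phase, which lowers export even of independent effectors and calls for a late exponential harvest. Your two fusions are both in wild-type bacteria. The deletion is in the cargo, so IcmS is present to protect DotL on both sides of the comparison.

Grow the cultures in parallel to the motile, post-exponential stage, inducing as you normally do. Blot equal cell amounts for CyaA, because an internal deletion can destabilize a fusion. Wash the bacteria, spin equal numbers onto differentiated U937 cells, and measure cAMP after one hour. Subtract the matching dotA background from each reading, then divide the shortened fusion's value by the full-length value. Repeat with independent cultures.

A consistently low ratio at comparable expression suggests that the region contributes to export. Showing that it actually contacts IcmSW would take a separate binding experiment.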